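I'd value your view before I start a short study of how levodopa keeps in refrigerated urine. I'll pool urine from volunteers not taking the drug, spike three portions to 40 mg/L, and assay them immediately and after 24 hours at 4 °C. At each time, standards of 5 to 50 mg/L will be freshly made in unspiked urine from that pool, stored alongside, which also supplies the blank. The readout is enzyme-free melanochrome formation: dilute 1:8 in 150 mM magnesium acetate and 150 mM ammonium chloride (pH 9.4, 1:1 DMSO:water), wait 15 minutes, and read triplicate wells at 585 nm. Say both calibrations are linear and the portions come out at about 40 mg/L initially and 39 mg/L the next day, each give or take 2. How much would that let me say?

The absorbance at 585 nm reports pigment formed by oxidising levodopa, so it measures how much pigment-forming material remains. Urinary ascorbate, urate and thiols could alter the yield, and their effect could drift overnight. Here, however, fresh levodopa is calibrated in the same urine, of the same age, at each time. Any suppression or enhancement therefore acts on samples and standards alike, while levodopa lost during storage is missing only from the samples. Little matrix bias should remain.

The other question is whether something could supply the colour if the levodopa had gone. Dopamine forms a similar pigment, but endogenous free dopamine is ordinarily well below 1 mg/L and is covered by the blank, and substantial decarboxylation of the spike is unlikely in a day at 4 °C. Early oxidation products such as dopachrome and dihydroxyindole could also continue to pigment in the assay. To conceal an important loss, though, several mg/L would have to accumulate and still give nearly the full colour yield. Oxidation is slow in cold, typically mildly acidic urine, and these intermediates tend to react onward to adducts and melanin, so extensive degradation should show up as a lower result.

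The results would support saying that levodopa at 40 mg/L showed no detectable loss in this pool after 24 hours at 4 °C, with about 98% recovery by this assay. If the two uncertainties are independent, the decrease is roughly 1 ± 3 mg/L, compatible with no change or with a loss of up to about 10%. The pool's pH is worth reporting, since alkaline urine would favour oxidation, and the claim should stay with the concentration and storage time tested.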